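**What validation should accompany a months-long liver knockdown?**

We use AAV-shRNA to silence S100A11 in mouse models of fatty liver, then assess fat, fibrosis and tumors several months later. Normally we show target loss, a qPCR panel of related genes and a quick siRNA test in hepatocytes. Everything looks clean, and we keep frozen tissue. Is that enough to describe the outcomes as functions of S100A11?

**Best answer**

Get out the frozen tissue and blot for S100A10. Prolonged S100A11 silencing can remove part of that protein. Your panel can miss this because the mRNA may stay normal, and a few days in culture may not reproduce the loss.

Measure both proteins with paralog-specific antibodies, and both transcripts, in the same treated and control-vector livers. Aim for about eight mice per group, at one month and at the endpoint. Divide each normalized value by the control mean.

A drop matters because S100A10 loss itself reduces fibrosis and promotes tumors in fatty liver. Your antifibrotic effect could therefore look too large, while tumor protection could disappear from view.

If it drops, add an S100A10-only knockdown group with similar depletion. Labs disagree about whether that raises or lowers liver fat, so let this group establish your direction. Don't subtract its effect, as contributions need not add. Test attribution by restoring S100A10 and trying a second hairpin, and meanwhile credit outcomes to the treatment.

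Evidence for the depletion is thin, so your blot may well be clean.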